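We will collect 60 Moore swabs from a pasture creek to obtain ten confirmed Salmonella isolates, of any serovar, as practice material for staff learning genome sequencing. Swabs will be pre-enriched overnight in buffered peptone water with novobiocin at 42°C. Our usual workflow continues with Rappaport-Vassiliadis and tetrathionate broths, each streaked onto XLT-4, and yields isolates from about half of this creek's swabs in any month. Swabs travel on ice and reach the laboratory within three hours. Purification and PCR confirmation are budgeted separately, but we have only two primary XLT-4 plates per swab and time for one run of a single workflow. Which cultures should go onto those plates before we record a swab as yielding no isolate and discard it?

We need ten isolates from 60 swabs, and the usual workflow recovers Salmonella from about half the swabs in this creek. That predicts roughly 30, so I would need a good reason to spend the two plates differently.

The pre-enrichment gives me pause. Selective broths conventionally follow a gentle recovery step, whereas peptone water with novobiocin at 42°C is already selective. Injured cells might be lost, and a second selective stage could disadvantage some strains, which makes plating the peptone culture directly tempting. But as described, the yield of one half comes from this same sequence, so those losses are already counted. Direct plating has no stated record here and could leave more competing organisms on the agar.

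The broths may favour certain serovars, and strains making little hydrogen sulfide are easy to overlook on XLT-4. Both would matter for a survey of prevalence or diversity. For sequencing practice, any serovar will do, and even repeated strains are usable. Discarding a swab that held Salmonella costs little, provided the record says only that no isolate was recovered. Three hours on ice is unlikely to do much harm, and the yield holds across months, so season is not a serious worry.

Then there is plain bad luck. With independent swabs, I would expect about 22 to 38 positives. Swabs from one creek share conditions, so the real spread is wider, but even half the usual yield would give about 15. Purification and confirmation do not consume the primary plates, leaving one available for each broth, and their different selective actions give each swab two somewhat different chances.

I would streak one plate from the Rappaport-Vassiliadis culture and the other from the tetrathionate culture, exactly as usual, and discard the swab if neither yields an isolate after the normal full incubation. I am very confident that this will supply ten confirmed isolates, and I see no need to add anything to the run.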